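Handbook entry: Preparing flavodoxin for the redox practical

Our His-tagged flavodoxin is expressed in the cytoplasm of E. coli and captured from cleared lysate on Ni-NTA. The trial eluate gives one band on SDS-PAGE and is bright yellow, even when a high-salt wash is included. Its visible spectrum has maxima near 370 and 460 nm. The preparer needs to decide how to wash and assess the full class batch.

A colored substance can bind a protein tightly enough to survive washing without ever showing on a stained gel. In proteins secreted by methanol-induced Pichia, it may be an unwanted pigment, which calls for 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO) on the resin and then 30 without it. This flavodoxin comes from bacteria, however, and its two peaks fit its own flavin cofactor. The ordinary procedure applies.

1. Load the lysate in 20 mM Tris, 150 mM NaCl, pH 8.0, because the tag binds well at this pH.
2. Pass 20 column volumes of buffer with 20 mM imidazole through the bed to displace weakly bound host proteins. Add no detergent, since there is no yeast pigment to remove and it could disturb the protein.
3. Elute with 300 mM imidazole and keep the yellow fractions, as these contain flavodoxin with its cofactor.
4. Desalt to remove imidazole, and store in the dark because flavins are sensitive to light.
5. Record a gel and spectrum to confirm protein purity and flavin retention.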